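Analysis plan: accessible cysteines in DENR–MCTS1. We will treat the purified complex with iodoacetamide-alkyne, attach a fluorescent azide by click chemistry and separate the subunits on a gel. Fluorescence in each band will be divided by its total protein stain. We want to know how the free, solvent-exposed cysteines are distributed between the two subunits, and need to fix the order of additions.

Label first, and add any N-ethylmaleimide (NEM) block afterwards. Including NEM during labelling is useful when this complex is probed with rabeprazole azide, which forms a disulfide at zinc-bound cysteines that largely resist the blocker. Our probe is iodoacetamide-alkyne, whose thioether adducts cannot move by disulfide exchange. Its targets are the very free cysteines that NEM caps, so early addition would suppress the signal we want. We will therefore keep the conventional sequence of labelling, blocking and clicking, and compare the normalised bands as planned.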